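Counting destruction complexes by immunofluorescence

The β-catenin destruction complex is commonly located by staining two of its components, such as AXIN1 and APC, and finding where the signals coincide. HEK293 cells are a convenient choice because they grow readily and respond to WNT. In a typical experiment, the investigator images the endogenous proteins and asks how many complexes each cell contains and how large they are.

Coincidence can mislead even without overexpression. In this line, adenoviral E1B-55k clusters AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate, which inflates size estimates. Always co-stain E1B-55k, fill its outline in three dimensions, and score overlapping objects separately before detecting dimmer foci. Perinuclear position alone is insufficient evidence of an artifact, and observations differ between laboratories, so determine the frequency in the culture at hand. Because masking leaves the proteins sequestered, conclusions need confirmation both after E1B-55k knockdown and in cells that never expressed it.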